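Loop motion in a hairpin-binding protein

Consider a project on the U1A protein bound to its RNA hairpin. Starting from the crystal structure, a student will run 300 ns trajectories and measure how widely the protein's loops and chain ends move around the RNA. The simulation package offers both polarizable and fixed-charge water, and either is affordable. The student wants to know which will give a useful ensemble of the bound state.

Choose fixed-charge water. Under ff19SB/OL3, polarizable O3P disorganizes some proteins in RNA complexes within hundreds of nanoseconds. The damage begins at long loops and termini and can masquerade as improved sampling. Compactness guarantees no protection.

OPC suits a simple hairpin, but over microseconds it disrupts some intricate RNA folds and at least one protein-RNA interface. Accompany it with matched ff14SB/OL3 replicas in SPC/E, comparing native protein, interface and RNA tertiary contacts from start to finish. Inspect repeated, enduring losses that the reference lacks, and classify them as probable damage.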